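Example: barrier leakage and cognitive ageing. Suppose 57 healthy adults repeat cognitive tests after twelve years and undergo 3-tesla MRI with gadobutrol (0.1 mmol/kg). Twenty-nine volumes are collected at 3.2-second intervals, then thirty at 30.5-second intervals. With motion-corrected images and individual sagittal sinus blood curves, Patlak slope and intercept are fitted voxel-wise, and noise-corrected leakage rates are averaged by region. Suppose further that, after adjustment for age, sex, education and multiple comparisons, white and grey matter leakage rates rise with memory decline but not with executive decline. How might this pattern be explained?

I first wonder whether people with more memory decline simply have different amounts of blood in their tissue. Patlak analysis separates that contribution: plasma volume goes into the intercept, while progressive accumulation gives the slope. The fast early sampling and roughly fifteen-minute tail support that separation. Some cross-talk may remain, but it would have to track memory decline after age adjustment, and ageing tends to reduce vascular volume, giving less exchange surface. I think this is an unlikely explanation, and the fitted intercepts allow a check.

Next I ask whether calibration errors cancel between people. Individual sinus curves account for differences in circulation and clearance. Residual drift and noise matter for such small slopes, but would mostly weaken an association unless they also followed memory decline.

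I'd therefore read this as a real association between subtle barrier leakage and memory decline. Entry of plasma proteins, inflammation and disturbed neuronal support could impair memory circuits, which are particularly vulnerable in ageing. Executive function may be affected later or measured less sensitively, and its nonsignificant result in 57 people doesn't establish that the associations differ. Because leakage was measured only at follow-up, it could be a cause, a consequence or a companion of early neurodegeneration.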